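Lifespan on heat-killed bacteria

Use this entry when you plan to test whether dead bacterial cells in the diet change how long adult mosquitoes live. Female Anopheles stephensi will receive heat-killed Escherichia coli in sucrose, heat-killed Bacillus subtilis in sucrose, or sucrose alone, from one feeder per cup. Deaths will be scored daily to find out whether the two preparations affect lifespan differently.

1. Give half the replicate cups on each diet, including sucrose alone, a separate water wick. Female Aedes aegypti drinking dense, live Serratia marcescens survive longer with water, and gain far more with some strains than others. Dead cells in Anopheles may behave differently, so check.
2. Calculate the lifespan differences between diets within each arrangement. A lone feeder would conceal any dependence of those differences on water.
3. Report the two sets of results side by side, since pooling would blur them. Rear twice the usual number of females for this assay.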